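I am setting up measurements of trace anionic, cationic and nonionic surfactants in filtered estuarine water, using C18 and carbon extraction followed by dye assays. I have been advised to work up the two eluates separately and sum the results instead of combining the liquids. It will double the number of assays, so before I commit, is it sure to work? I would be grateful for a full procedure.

Yes, it removes the loss that comes from combining the eluates. That loss is established for one estuarine water, where all three classes read lower and cationics sometimes vanish. Your water may or may not show it. Extra masking and losses from drying more solvent are both candidate causes, and separate handling covers either.

It does not guarantee accurate concentrations, because the classes still interfere inside each extract and a sum can include background twice.

Here is how I would proceed.

1. Prepare replicate samples and procedural blanks, and record the volumes extracted.
2. Pass the water through C18, collect it, and pass it through carbon. This takes longer than a carbon-first stack but gives higher readings in seawater.
3. Elute each cartridge into its own vial with 8 mL of acetonitrile. That volume works for standards, though this exact combination of steps still needs confirming in seawater.
4. Dry the vials separately and redissolve each residue in the same measured volume of water, about 4 mL.
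5. Run all three assays on both extracts. Use 1.1 mL for anionics with ethyl violet, 1.1 mL for cationics with disulfine blue and 1.5 mL for nonionics with cobalt thiocyanate.
6. Subtract the matching blanks. For each class, add the two extract concentrations, multiply by the volume of one extract and divide by the volume of water sampled.
7. Give cationics as lower bounds whenever anionics are present.

To find out whether you can drop the extra assays, extract two identical sets of replicates and blanks. Pool each sample's eluates before drying in just one set, and redissolve every extract in the same volume. Pooling is acceptable for that water and concentration range if the blank-corrected pooled and summed results are detectable and agree for every class you need.

Budget for six assays per sample, and keep to that until your water passes.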